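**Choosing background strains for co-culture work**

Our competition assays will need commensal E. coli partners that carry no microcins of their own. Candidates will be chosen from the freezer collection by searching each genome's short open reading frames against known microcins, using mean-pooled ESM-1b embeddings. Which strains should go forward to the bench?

1. Rank by ascending Manhattan distance, Σ|queryᵢ − candidateᵢ|, on unnormalized vectors. Cosine can hide a microcin from every other microcin query, letting a carrier into your assay.
2. Confirm that known microcins reach the top five in whole genomes, excluding self-matches, because outcomes differ from lab to lab. Run Euclidean and cosine alongside for comparison.
3. If all three fail, review extraction and embeddings before selecting anything, since empty searches would be uninformative.
4. Otherwise, use a metric that passed, and advance the strains with no credible hit.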